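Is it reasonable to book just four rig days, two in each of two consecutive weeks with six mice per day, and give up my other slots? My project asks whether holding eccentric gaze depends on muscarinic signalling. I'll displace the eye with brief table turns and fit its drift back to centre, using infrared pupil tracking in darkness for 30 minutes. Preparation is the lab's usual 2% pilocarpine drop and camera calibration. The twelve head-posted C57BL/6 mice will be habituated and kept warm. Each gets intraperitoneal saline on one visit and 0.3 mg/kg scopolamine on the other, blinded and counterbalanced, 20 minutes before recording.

The camera records the position of the pupil's image, which calibration converts to eye angle, and you then interpret the drift in that angle as gaze holding. This requires a pupil that remains trackable, with a centre that moves only when the eye does, under both treatments. In darkness a mouse's pupil opens so widely that its edge can disappear behind the lids, which is why your lab uses pilocarpine.

But pilocarpine constricts the pupil through muscarinic receptors, and scopolamine blocks those receptors in the iris as well as the brain. The usual preparation may therefore fail specifically on drug visits. A concentrated local drop might hold out against 0.3 mg/kg, but routine success without an antagonist does not show that. If the pupil widens, you could lose tracking altogether. Partial dilation could be more misleading, because a shifted centre, clipped edge or outdated calibration can distort the fitted drift and resemble the effect you are seeking.

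Counterbalancing handles order effects, and a week should be ample for washout. Habituation and warmth reduce stress and cooling as explanations. None of these, nor blinding, removes a measurement error caused by the treatment itself. Your arithmetic is also exact: twenty-four sessions fill all twenty-four places, leaving no room to recover if the scopolamine recordings prove unusable. Simply adding more pilocarpine is unattractive, since absorbed agonist could act on the very signalling you are testing.

Keep the other slots for now, and use the earliest for a pilot in two or three mice, ideally spare head-posted animals. Give the usual drop and the planned scopolamine dose, then follow pupil diameter, tracking and calibration through the full thirty minutes of darkness, starting twenty minutes after injection. If the pupil stays within the range your calibration handles reliably, book the four days and release the rest. If it does not, use the retained slots to establish tracking that is independent of the pupil, such as a marker on the eye, before running the twelve.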